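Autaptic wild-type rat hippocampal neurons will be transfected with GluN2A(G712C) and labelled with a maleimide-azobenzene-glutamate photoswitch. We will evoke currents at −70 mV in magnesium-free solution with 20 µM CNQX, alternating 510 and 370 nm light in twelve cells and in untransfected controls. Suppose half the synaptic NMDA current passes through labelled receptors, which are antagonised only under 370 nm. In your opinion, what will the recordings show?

With CNQX blocking AMPA receptors and magnesium absent, your evoked response at −70 mV should be a slow inward NMDA current, given the usual glycine co-agonist. If it gave a misleading answer despite clean untransfected controls, I would look first at the transfected receptors themselves, since those controls cannot reveal what the extra subunit does.

Extra GluN2A could change receptor number or displace GluN2B, altering amplitude and speeding decay. However, surface delivery depends on native GluN1, which limits the increase, and each cell serves as its own reference across wavelengths. You have also specified that labelled receptors carry half the current. Overexpression could therefore affect how closely the synapse resembles a native one, but it would not remove the switching. Comparing amplitudes and decay under 510 nm with untransfected cells would show any large distortion.

The other hidden step is how completely a labelled receptor is inhibited. Illumination does not convert every azobenzene to the cis form, and the tethered ligand must compete with released glutamate. Its high local concentration and the brevity of the synaptic glutamate pulse favour the antagonist, especially if you illuminate before stimulating. I would expect this to trim the effect, and it would take very poor antagonism to conceal it.

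I expect the NMDA current in transfected cells to fall by up to about half under 370 nm and recover under 510 nm, repeatedly over successive cycles. Complete antagonism of the labelled pool gives a 50% reduction, while 80% antagonism would give 40%. The remaining current will pass mainly through unlabelled receptors and may decay somewhat more slowly if these are richer in GluN2B. Untransfected cells treated with the photoswitch should show essentially no wavelength dependence. That pattern would demonstrate reversible optical control of synaptic NMDA receptors.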